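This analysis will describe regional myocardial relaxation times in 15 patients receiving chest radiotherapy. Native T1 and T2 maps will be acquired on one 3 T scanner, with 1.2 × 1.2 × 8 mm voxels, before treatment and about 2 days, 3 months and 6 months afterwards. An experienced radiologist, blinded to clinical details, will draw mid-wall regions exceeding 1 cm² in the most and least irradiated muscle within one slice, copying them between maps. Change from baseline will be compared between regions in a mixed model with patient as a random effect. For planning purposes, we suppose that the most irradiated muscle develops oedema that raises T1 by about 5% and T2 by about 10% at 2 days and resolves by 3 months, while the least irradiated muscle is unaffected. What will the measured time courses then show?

I'll start with the extra water, which lengthens relaxation in the irradiated muscle. Assuming typical 3 T values, the changes are roughly 60 ms in T1 and 4 to 5 ms in T2. The first scan falls while the oedema is present, and native mapping involves no contrast agent whose delivery could distort it.

That signal next enters a voxel, where blood or fat could dilute it. With 1.2 mm pixels across a wall roughly 8 to 10 mm thick, mid-wall sampling should largely avoid both. Some averaging through the 8 mm slice could trim the effect, but is unlikely to erase it.

Then the voxels enter a hand-drawn region. Could placement create or hide the change? Each region averages about 70 pixels or more, the dose distribution guides its position, and copying keeps T1 and T2 sampling similar. Subtracting baseline removes stable regional differences. Slice and drawing mismatches between visits remain, but should mostly add scatter. If the between-region change varies by roughly 40 ms for T1 and 3 ms for T2, 15 patients give standard errors near 10 ms and 0.8 ms. Scatter would have to more than double to obscure the effect, and I see no reason for a placement bias confined to day 2.

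I therefore expect the most irradiated region to rise by close to 5% in T1 and 10% in T2 at 2 days, then return to baseline at 3 and 6 months. The least irradiated region should stay essentially flat, giving a region-by-time interaction driven by the early scan.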